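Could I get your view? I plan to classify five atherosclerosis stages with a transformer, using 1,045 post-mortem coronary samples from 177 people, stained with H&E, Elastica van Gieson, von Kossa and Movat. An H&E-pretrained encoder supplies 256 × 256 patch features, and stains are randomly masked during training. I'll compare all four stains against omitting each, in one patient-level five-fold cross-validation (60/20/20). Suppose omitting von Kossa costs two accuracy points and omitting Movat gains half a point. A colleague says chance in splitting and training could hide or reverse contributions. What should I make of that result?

Let me put those differences into counts. Two points is about 21 of your 1,045 samples, and half a point is about five. Using the same folds for every model cancels much of the variation in patient difficulty, but it doesn't cancel initialisation, random masking or checkpoint selection. If two models differ in correctness on, say, 10–15% of samples, the standard error of their difference is roughly one point, and more once you allow for samples clustering within 177 people. So a 95% interval would span at least two points or so either way. Von Kossa helping makes biological sense, since it shows calcification, but that doesn't narrow the interval.

I'd repeat the cross-validation perhaps ten times with new splits and seeds, keep the comparisons paired, and bootstrap by patient, since reruns don't add new people.

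For now, chance really could change your conclusion. The von Kossa result is suggestive but unconfirmed, the Movat gain is indistinguishable from zero, and I wouldn't rank or drop stains on this run.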